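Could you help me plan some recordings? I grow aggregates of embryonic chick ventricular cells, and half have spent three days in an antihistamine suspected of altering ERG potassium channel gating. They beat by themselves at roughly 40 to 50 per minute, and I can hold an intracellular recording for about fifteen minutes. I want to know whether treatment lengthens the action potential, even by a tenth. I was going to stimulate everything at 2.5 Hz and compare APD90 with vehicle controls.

Give the unstimulated beats equal standing, and move your paced comparison down to about 1 Hz.

Your design could miss real prolongation. If treatment makes ERG channels close sooner, less outward current remains late in diastole. Natural beats then start from a more positive voltage, which probably changes the availability of other channels. A stimulus arrives before that drift develops. Also, aggregates with the longest action potentials are the likeliest to fail at 2.5 Hz, so they would vanish from your average.

1. Declare spontaneous and paced APD90 as endpoints beforehand, testing each at 0.025.
2. Record one or two minutes of steady beating with no stimulus or holding current.
3. Drive at 1 Hz for about a minute, until duration settles, with 3 ms pulses at 1.2–1.3 times threshold. If natural beats break through, take the lowest rate that controls both groups.
4. Go slower where intrinsic rhythm allows, as far as 0.2 Hz. Finish with 2, 3 and 4 Hz, reporting the fraction of each group that follows.
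5. Average ten or more consecutive stable beats per condition for APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
6. Read both the most negative voltage and the take-off voltage, just before the upstroke or stimulus. The first can match while the second differs.

If prolongation appears only in natural beats, examine cycle length. Rate is an unlikely cause when treated aggregates beat at least as fast as controls. Otherwise, compare aggregates with overlapping cycle lengths. A depolarised take-off that normalises with pacing, a slower upstroke and a longer APD20 together suggest a diastolic mechanism, which you should follow up by measuring ERG deactivation.

This reasoning rests on limited evidence from human stem-cell cardiomyocytes. Recording both modes in each aggregate will show whether it carries over to chick.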